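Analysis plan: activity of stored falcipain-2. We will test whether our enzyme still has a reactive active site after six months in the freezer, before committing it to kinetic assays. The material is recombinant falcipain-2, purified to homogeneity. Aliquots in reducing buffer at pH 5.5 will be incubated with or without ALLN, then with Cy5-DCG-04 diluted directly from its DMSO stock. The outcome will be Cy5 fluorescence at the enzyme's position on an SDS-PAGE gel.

The probe will be used as supplied. This ethyl ester gives misleading bands in Triton extracts of ring-stage Plasmodium falciparum, where it labels various proteins besides active cysteine proteases and should first spend an hour in 10 mM NaOH and 10% DMSO. Our tubes contain one purified protein, so there are no others to supply extra bands. We will preincubate the control with 10 µM ALLN for 30 min, label both aliquots with 1 µM untreated probe for 1 h and load equal amounts. The enzyme passes if it gives a band that ALLN removes.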